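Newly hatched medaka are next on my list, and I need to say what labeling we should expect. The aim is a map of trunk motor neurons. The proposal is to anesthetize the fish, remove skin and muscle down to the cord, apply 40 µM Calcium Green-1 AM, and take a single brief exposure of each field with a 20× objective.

Bleaching would be most people's first thought, but one short exposure makes it negligible.

I notice instead that we would be dismantling a possible natural filter. If only certain cells extend across a boundary, leaving it standing lets an outside label pick them out. Medaka motor neurons extend into muscle and interneurons don't, so I suspect that baring the cord would give a mixture, and our map would overstate the motor pool's territory.

In zebrafish larvae, skin removal alone lets most local motor neurons load with little sensory labeling, probably by way of their axons. Even there the evidence is slight and relies on a surrogate dye, so I can't promise it for medaka.

I'll start by skinning both flanks, sparing the muscle, and giving the 40 µM bath a full hour in the dark. Before mapping anything, I'll compare the labeling with an independent motor neuron marker in another color, scoring both missed cells and wrongly labeled ones.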